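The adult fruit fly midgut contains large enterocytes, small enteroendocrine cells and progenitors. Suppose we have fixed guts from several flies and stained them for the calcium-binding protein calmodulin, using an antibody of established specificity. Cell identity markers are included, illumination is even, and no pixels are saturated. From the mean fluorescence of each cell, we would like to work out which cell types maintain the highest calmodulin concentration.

Confirm the order with an independent antibody before reading it as concentration. The reason follows from how the signal arises.

In a simple model, a cell's background-subtracted intensity is A = g × a × C, where C is concentration, a is the fraction of epitope accessible, and g covers labeling and imaging gain. Specificity ensures that A vanishes when C does, but places no constraint on a. Calcium, binding partners or fixation might make a vary by type, and a cell with twice the protein but a quarter of the accessibility would look half as bright. More flies reproduce this reversal, while rescaling and ranking preserve it.

A second antibody gives B = h × b × C, with its own gain and accessibility. In A/B, concentration cancels. Scaling by field medians removes the gains:

d = log2(A/median A) − log2(B/median B) = log2(a/b) + a field constant.

Thus a one-unit gap in d between types means a twofold disagreement about their relative levels. This suggests the following safeguards, which rest on reasoning and lack formal validation.

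1. Co-stain several guts using antibodies from different hosts, preferably with distinct epitopes. Titrate them, test each singly for competition, and reverse the fluorophores.
2. Segment cells on an independent marker and measure mean A and B above background.
3. Calculate d for clearly positive cells and plot it against type and size, using flies as replicates for confidence intervals. A pooled correlation could hide the scarce enteroendocrine cells.
4. Group cells by each antibody, cross-tabulate, and repeat the comparison. Accept differences that share a direction and are large beside the disagreement. Agreement cannot prove linearity or exclude a shared bias.
5. Resolve conflicts with endogenous tagging or mass spectrometry of sorted cells. Because d reveals only a ratio, it justifies neither averaging nor choosing the brighter reagent.

Without confirmation, report labeling by the named antibody and acknowledge that it may not track abundance.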